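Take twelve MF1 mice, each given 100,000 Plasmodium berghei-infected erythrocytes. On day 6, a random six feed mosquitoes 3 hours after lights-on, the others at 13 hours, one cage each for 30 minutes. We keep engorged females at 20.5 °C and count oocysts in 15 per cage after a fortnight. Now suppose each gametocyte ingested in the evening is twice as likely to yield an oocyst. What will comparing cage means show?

Your oocyst count is the product of gametocyte density in the blood, the volume swallowed, the chance that each gametocyte succeeds, and the fraction of oocysts still there at dissection. You have doubled the third term, so the question is whether the others move against it.

Starting in the mouse, gametocytes could mature, die or leave the circulation between feeds, and a halving by evening would cancel your effect. That is a real concern with a synchronous parasite, whose gametocytes arrive in daily cohorts. P. berghei develops largely asynchronously, however, so there is little reason to expect such a trough. The evening infections are ten hours older, which could shift density modestly, probably upwards. A smear and red cell count at each feed would measure this.

Next comes the meal. Mosquitoes may be keener after dark, but keeping only engorged females removes most of that difference. Evening meals would have to be half the size to erase the effect, which is unlikely. Losses at fertilization and midgut invasion, including any crowding, are already contained in your assumed probability per gametocyte.

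Finally, oocysts can rupture and disappear from the count. At 20.5 °C, which suits this parasite, some will be releasing sporozoites by a fortnight, but most should remain countable. Both groups are the same age, so they should lose similar fractions.

You should therefore expect evening cages to average roughly twice as many oocysts as morning cages, counting uninfected females as zeros. Variation between mice will leave that ratio imprecise, but nothing here should systematically cancel it.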